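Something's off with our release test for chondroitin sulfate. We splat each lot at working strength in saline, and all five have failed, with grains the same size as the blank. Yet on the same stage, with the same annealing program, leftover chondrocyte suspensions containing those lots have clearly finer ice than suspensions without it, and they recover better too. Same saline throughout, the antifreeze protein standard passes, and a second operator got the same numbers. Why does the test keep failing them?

Most likely because the test leaves out the cells. A polymer can do little to ice in saline yet inhibit recrystallization when cells are present, so a cell-free splat can fail good lots. Your standard and second operator largely clear the method, and five failures among lots that protect cells suggest that you should be comparing cells plus polymer with cells alone. That isn't established for chondroitin sulfate and chondrocytes, so check three possibilities.

1. The cells themselves may be needed, perhaps because their negative charge pushes the negatively charged polymer toward the ice, though that is only a hypothesis. In that case, test with a banked reference suspension, washed and fixed at your working density.

2. The missing piece may be a soluble partner from the suspension. Chondroitin sulfate binds proteins and calcium, so shed matrix, residual serum or material from lysed cells could make an active combination. If so, run the test in a standardized supernatant, then try defined substitutes such as 1 mg/mL albumin, soluble collagen or 2 mM calcium.

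3. The samples may freeze differently before annealing. If the suspensions aren't also splatted, thickness and nucleation could give finer starting ice without slower coarsening. Match the format, and check that the final polymer concentrations really agree.

You can separate these in an afternoon. Take a suspension without polymer, keep some whole, and spin the rest at 300 g for 5 minutes. Filter the supernatant, and wash the cells into fresh saline at the original density. Splat saline, whole suspension, supernatant and washed cells, each with and without one lot, in triplicate. Photograph at the start and end of annealing, and divide each grain size by that of its own blank, since protein and cells can affect grain size themselves. A ratio clearly below both one and the saline ratio indicates activity that your current test misses.

Activity in the supernatant points to a soluble partner, while activity only where cells are present points to the cells or what they release on freezing. A lysate with and without polymer helps tell those two apart. If activity vanishes even in whole suspension, suspect format or dose.

Keep the lots on hold while you document this, and validate any revised test with half-strength and degraded material to show that it can still fail a bad lot. Finer ice may not be why the cells recover better, so if no ice assay tracks recovery, release on identity, molecular weight, sulfation and post-thaw recovery against a reference lot.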